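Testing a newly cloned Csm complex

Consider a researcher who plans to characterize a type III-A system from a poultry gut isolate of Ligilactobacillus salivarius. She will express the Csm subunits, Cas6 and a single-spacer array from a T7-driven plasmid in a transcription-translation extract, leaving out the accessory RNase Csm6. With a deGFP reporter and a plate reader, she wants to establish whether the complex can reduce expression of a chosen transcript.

The order of addition can decide the outcome. It is tempting to express the complex first and supply its target later, a practice that can strengthen repression by type I-E Cascade. For L. salivarius Csm without Csm6, however, a three-hour head start at 29°C can remove repression altogether.

The reason is not known. The complex may fail to keep pace with transcription as the extract ages, or the repression may come from an antisense effect or expression burden that wanes. The evidence is also narrow, so the effect should not be presumed for other extracts or distant relatives.

Begin by designing guides for several positions. Include sites early in the transcript that lack an anti-tag, a flanking stretch able to pair with the crRNA's repeat-derived tag. Such sites can succeed where late or anti-tag sites fail, though guide processing or RNA accessibility could equally account for this. Prepare a nontargeting guide as the reference and a template-strand guide as a test of RNA specificity.

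Then assemble each reaction in a single step, with 1 nM Csm plasmid, 0.5 nM P70a-deGFP, 0.2 nM P70a-T7rnap and 0.5 mM IPTG. From each 12 µL reaction, fill two 5 µL wells and follow them for 16 hours at 29°C. The fraction of expression remaining is (T − B) / (N − B), where T, N and B are the targeting, nontargeting and mix-only endpoints. Attributing a low value to cleavage requires Csm-free and catalytically dead controls.

A value near one calls for a further test. Run the most promising guide and the nontargeting guide with and without pre-expression, in triplicate, from one lot of mix. Look at raw signals as well as fractions, and if waiting collapses the reference signal, first try a shorter wait or fresh mix. When neither schedule gives repression, withhold the verdict until you have tried more guides and measured RNA cleavage directly.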